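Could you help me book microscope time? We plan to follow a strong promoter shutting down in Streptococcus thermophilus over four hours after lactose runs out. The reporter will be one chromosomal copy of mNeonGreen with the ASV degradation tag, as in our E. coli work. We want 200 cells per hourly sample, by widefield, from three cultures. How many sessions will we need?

Your cell quota relies on a balance of speed and brightness struck in another organism. A reporter that is cleared quickly is also cleared while it is being made, and a new host may leave much less of it than expected. If your growing cells start near background, extra sessions won't reveal their fading.

In Streptococcus pyogenes, for unknown reasons, ASV makes single-copy mNeonGreen almost invisible by widefield. LDD, often considered stable, stays visible and loses about half its signal within three hours of a translation block. For your species that is only grounds for suspicion, so book one pilot first. Put ASV, LDD, untagged and promoterless versions at the same site and image growing cells. Then block translation and read hourly. Schedule the replicates with the mildest tag that is clearly visible and fades enough in four hours.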